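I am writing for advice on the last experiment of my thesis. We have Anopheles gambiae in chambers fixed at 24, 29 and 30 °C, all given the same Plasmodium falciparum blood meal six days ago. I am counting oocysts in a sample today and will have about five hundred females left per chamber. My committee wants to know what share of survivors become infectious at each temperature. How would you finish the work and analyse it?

Spend the remaining females on salivary glands. Today's counts capture losses up to establishment, but above 28 °C many infections fail afterwards. Expect nearly all oocyst carriers to become gland-positive at 24 °C, and only around 15% at 30 °C. The size of that drop is not firmly established, so measure it in each chamber.

1. Calculate oocyst prevalence, O, from today's sample.

2. Starting in the next couple of days, dissect daily until gland prevalence plateaus. Take about 25 females at 24 °C and 40 in each hot chamber, where positives may be scarce.

3. Fit both sets of dissections jointly using p(t) = O × C × F(t), with binomial gland counts. C is the chance that an oocyst carrier ever becomes gland-positive, and F(t) is the proportion of successful infections complete by day t. Give 29 and 30 °C separate values of C, since one degree matters here.

4. Confirm that C roughly matches the plateau divided by O.

Give your committee O × C with uncertainty, explaining that it describes sporozoite presence and does not measure transmission per bite.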